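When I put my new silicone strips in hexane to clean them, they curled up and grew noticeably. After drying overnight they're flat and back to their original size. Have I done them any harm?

No, you haven't harmed them. Hexane swells silicone a great deal, and the strips curl because it enters and leaves unevenly. The crosslinked network stays intact, so returning to their original size and shape is just what should happen. They may weigh a percent or two less, because the wash removes uncured oligomers.

To finish getting them ready:

1. Check that they're still elastic, with no nicks or tacky patches. Swollen silicone tears easily, so give it room and lift it gently with blunt forceps.
2. If they've had only one soak, repeat with fresh solvent until the dry weight stops falling. Ethyl acetate swells them less and works well, either with daily changes for about a week or in a Soxhlet for up to four days. Leave space for swelling in the Soxhlet.
3. Dry them in a fume hood, loosely covered with clean foil, until two weighings a few hours apart agree. Record that as the strip mass.
4. Store them in a closed glass jar, since clean silicone picks up contaminants from lab air.

If they're for trace analysis, extract one as a blank before using the rest.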